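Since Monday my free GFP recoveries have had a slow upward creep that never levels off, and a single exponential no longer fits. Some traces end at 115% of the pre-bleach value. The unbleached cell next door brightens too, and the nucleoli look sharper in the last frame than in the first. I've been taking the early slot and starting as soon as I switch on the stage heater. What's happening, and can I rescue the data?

This is almost certainly focus drift while the stage warms up. The sharper nucleoli show that the focal plane is moving, and the brightening neighbour shows that the rise is unrelated to your bleach. Drifting into a brighter plane adds a slow component, which explains both the 115% and the failed fit.

To confirm it, record an unbleached time-lapse from a cold start, then repeat it an hour later. The creep should disappear. If it persists, check that the dish is seated firmly and shielded from draughts. If brightness still rises with the focus steady, suspect laser warm-up, which should also show in the transmitted-light channel.

Some of the data may be recoverable:

1. Subtract background and divide each trace by an unbleached reference from the same movie, ideally a neighbouring nucleus at a similar height. Normalise to the pre-bleach value.
2. Check the correction on a second unbleached cell, which should now be flat. Drift affects cells differently, so this won't always work.
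3. Fit only the early part. Free GFP normally recovers within a second or two, so little drift should have accumulated by then.
4. Compare the corrected half-times with those from before Monday, and exclude movies that still creep or visibly change focus during the recovery, using one rule for all of them.

I'd treat the rescued half-times as provisional and discard the mobile fractions, which depend on the plateau. The cells were probably also below 37 °C, which slows diffusion and cannot be normalised away. Since these recordings are quick, I'd repeat anything intended for a figure.

Next time, switch on the heater and lasers at least an hour beforehand, or ask whether the heater can stay on overnight. Warm the objective too if it's an immersion lens, let the dish settle for 10 to 15 minutes, and use hardware focus lock if available. Start once a two-minute unbleached recording stays flat.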